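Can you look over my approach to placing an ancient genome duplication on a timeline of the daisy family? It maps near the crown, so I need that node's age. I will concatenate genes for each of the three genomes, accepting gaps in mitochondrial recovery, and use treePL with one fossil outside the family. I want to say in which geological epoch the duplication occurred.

Most people run one pipeline and trust a firm topology with narrow bootstrap limits. In at least one family dated your way, that conceals shifts of 15–20 million years, enough to change the epoch.

Re-date your mitochondrial data at roughly 15%, 50% and 80% gene completeness per sample, and do likewise for any other patchy genome. Holding topology constant, check alignment with and without codon awareness, then check smoothing and calibration bounds independently. Draw the duplication as a band covering the resulting ages, and name every epoch it overlaps.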